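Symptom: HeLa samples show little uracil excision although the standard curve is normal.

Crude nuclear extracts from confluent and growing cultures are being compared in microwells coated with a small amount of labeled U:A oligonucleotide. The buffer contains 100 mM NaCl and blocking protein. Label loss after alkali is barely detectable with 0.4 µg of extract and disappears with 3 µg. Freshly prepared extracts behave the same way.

Likely cause: Other nuclear proteins are occupying the substrate. Loading more extract worsens this above about 0.5 µg per well, despite salt and blocker. The mechanism is inferred and the threshold is approximate.

Remedy: Make 1 µg/ml herring sperm DNA part of the buffer for both extracts and standards, so that it draws those proteins away. Repeat the dilution series and compare cultures where calculated activity rises in proportion to protein. If activity per microgram still falls, titrate competitor at the highest load, choosing the least that maximizes cleavage without altering the standards.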